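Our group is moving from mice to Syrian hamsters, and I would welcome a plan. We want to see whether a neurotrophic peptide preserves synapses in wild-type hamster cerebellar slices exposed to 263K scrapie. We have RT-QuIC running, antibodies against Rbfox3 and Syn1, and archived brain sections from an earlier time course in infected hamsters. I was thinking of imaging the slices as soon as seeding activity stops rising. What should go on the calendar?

Schedule around neuron loss, which can come long after seeding stops rising. Wild-type mouse slices with RML can keep roughly the animal's pace, reaching a prion plateau around week 11 but showing loss only around week 20. Their protection comparisons therefore belong on days 140–168. Those dates rest on limited evidence and do not transfer to hamsters, so establish your own.

1. Stain your archived sections to find when, and whether, cerebellar neurons and synapses are lost with this strain and genotype. Treat that as a starting estimate, because slices from some species accumulate prions slowly even when the animals sicken quickly.

2. Run a pilot of untreated infected slices and mocks. Harvest at least every four weeks, continuing beyond the estimated onset, and put most replicates in the last two harvests.

3. Budget for the whole period. Three weekly 1 mL changes use 72 mL per insert over 24 weeks, before overage. Good mouse cultures can last that long, but check hamster survival in your mocks and prepare a backup batch.

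4. Fit log10 RT-QuIC seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. Take h + ln(19)/k, when the curve reaches 95% of M, as the plateau. Check protease-resistant prion protein too, as the two can diverge late. Reserve cultures well beyond this date. The mouse lag of nine to ten weeks is only a placeholder.

5. Quantify Rbfox3 and Syn1 area in granule-layer confocal projections, averaging three fields for each slice. Glial markers are unreliable early warnings, possibly because culturing itself activates glia.

6. Place the peptide comparison where the pilot shows clear loss. In that run, confirm again that untreated infected slices fall below age-matched mocks. Without that gap, you cannot tell whether the peptide protects.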